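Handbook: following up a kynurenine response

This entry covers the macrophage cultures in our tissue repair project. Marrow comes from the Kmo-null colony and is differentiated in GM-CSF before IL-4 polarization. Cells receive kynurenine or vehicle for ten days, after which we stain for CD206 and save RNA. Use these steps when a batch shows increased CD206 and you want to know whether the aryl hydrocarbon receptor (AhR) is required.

A hasty AhR assignment can mislead in wild-type macrophages, which slowly turn kynurenine into quinolinate, a product thought to raise CD206 through NMDA receptors, Foxo1 and PPARγ. With those cells, you would first block conversion and see whether quinolinate bypasses the block. Ours lack kynurenine 3-monooxygenase, so that route is already closed. Proceed with ordinary receptor testing.

1. Treat cells with vehicle or kynurenine, each with and without an AhR antagonist such as CH-223191. The antagonist-only wells reveal any baseline shift.
2. Measure an AhR target transcript, such as Cyp1b1, to verify that the antagonist works at your dose.
3. Read CD206 and viability on day ten in cultures from several mice, because toxicity can resemble inhibition.
4. Repeat with Ahr knockdown and a nontargeting control, since drugs can have other targets.
5. Report the response as AhR-dependent if both interventions remove it in healthy cells. State the genotype, because wild-type macrophages may reach the same phenotype by a different route.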